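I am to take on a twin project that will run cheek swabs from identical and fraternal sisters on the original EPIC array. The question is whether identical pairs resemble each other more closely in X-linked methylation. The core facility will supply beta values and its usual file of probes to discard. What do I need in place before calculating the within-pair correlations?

I should count the X entries in the facility's polymorphic list and find out which SNP reference produced it. EPIC lists cover the X unevenly, so a long file is no assurance, and an inherited variant under a probe could make sisters' methylation look alike.

I'll get chromosomes by merging the IDs with the manifest. With a recent reference and around 170–250 X probes at minor allele frequencies over 1%, the list stays. If the reference is dated, or I find a few dozen entries or none, I'll bring in Zhou 2017 and recount before correlating anything.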